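A student of behaviour would assume that plain agar makes a neutral arena. However, fly larvae that abandon yeast contaminated with Erwinia bacteria on nutrient agar stay put on plain agar, probably because the bacteria need fresh nutrients to make their repellent.

Similarly, a strain of the skin yeast Malassezia can remain pale on simple Tween agar despite receiving tryptophan, the raw material for its pigment. It browns on other media, possibly because they provide sulfur. Both microbes appear fed, yet seem to lack something.

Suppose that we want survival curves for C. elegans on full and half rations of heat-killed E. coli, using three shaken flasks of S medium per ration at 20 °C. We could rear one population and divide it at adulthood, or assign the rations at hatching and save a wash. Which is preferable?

The second route assumes that an altered food remains complete enough when thinned, although its scarcest component sets the limit. Heated bacteria are our plain agar, probably short of nutrients, and maturation is the output at risk. If only a few larvae grow up, their survival curve will misrepresent the population.

Divide at adulthood. Live bacteria can bear some thirtyfold dilution, but sparse evidence shows that halving heat-killed food can arrest larvae as dauers. Enrichment is a poor remedy here, since peptone can shorten life. Rear on a proven ration and wash before splitting, unless a pilot shows nearly complete maturation on half.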